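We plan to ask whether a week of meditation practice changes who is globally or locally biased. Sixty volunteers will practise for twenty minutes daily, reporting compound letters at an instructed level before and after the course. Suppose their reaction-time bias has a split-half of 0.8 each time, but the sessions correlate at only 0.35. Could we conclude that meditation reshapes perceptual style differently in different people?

You would be using agreement inside a run to judge a difference between runs. Anything that stays constant through each run escapes that benchmark, so ordinary fluctuation looks like a discovery. In sizing long DNA repeats, rereading one PCR product says little about the next reaction, whose peaks shift, possibly because few templates get copied.

Each session is one such reaction, with both halves probably sharing a transient state. You would credit meditation with reshuffling that happens anyway: directed-task bias retests at about 0.3-0.4 after a week with no intervention, even when its split-half is excellent.

Add a randomized untrained group on the same schedule, and prefer undirected figure matching, interleaving 32 free-choice trials with 32 having a single correct match. Preference retests around 0.7, and single-match reaction-time bias may too, though support is slimmer. The latter's split-half may look worse than the letters', but so few trials give no dependable upper limit, even with correction. Judge change against the untrained group's retest correlation.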